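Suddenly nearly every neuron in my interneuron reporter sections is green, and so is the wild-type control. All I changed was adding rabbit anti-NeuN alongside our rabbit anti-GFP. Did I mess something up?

Almost certainly, the trouble is that both primaries are rabbit. Your green anti-rabbit secondary binds the anti-NeuN too, lighting up nearly every neuron, even in the wild type. It's an easy slip to fix.

On fresh sections, keep rabbit anti-GFP and use guinea pig or mouse anti-NeuN, starting around 1:500 to 1:1000, with cross-adsorbed secondaries. Guinea pig avoids background from endogenous IgG in mouse tissue. Chicken anti-GFP with your rabbit NeuN also works. Put NeuN in far red, and include a wild-type section, which should now be dark in green.

If you can't wait for antibodies, omit anti-GFP and image native fluorescence alongside far-red NeuN, provided the reporter is bright enough. The affected sections aren't worth stripping, and shouldn't be used for GFP counts.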